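Metal reconstitution is meant to reveal what bound metals do for a protein. With the enzyme SOD1, supplying copper and zinc restores activity but can oxidize cysteines as well. That unnoticed change possibly suppresses aggregation, making the metals seem more protective than they are.

Template switching is meant to put a capture tag on copies of RNA ends. It also yields byproducts containing the starting primer, perhaps because the enzyme tags that end as well, and these travel with the real fragments. Both methods can act beyond their intended target, making products that pass inspection.

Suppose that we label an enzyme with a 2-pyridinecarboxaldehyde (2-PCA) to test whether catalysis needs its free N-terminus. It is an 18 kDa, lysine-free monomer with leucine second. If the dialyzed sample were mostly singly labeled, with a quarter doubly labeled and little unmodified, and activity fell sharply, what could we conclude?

Again, an effect is being credited to one change after the whole molecule has met a reactive treatment.

| Part | SOD1 | RNA library | Our enzyme |
|---|---|---|---|
| Intended target | Metal sites | RNA end | N-terminus |
| Other target | Cysteines | Possibly the primer | Unknown group |
| False reassurance | Full activity | Tag present | One added mass |

A chain has only one N-terminus, so the double label reveals another site. Some singly labeled molecules may carry only that adduct, particularly if it outlasts the intended one. Terminal labeling would read high, and the terminus could be wrongly declared essential. We could conclude only that the treatment lowers activity.

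**What to learn and do:** 2-PCAs can modify positions beyond the N-terminus and lysine persistently, though the evidence is narrow. Selectivity and stability depend on the protein–reagent pair, so screen other 2-PCAs, a triazolecarbaldehyde and an oxazoline. Compare spectra before and after 24 hours of dialysis at 4 °C, watching for double labels and masses 18 Da above expectation. Locate the single label by digestion and tandem mass spectrometry, then repeat the assay with a conjugate that remains terminally labeled throughout.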